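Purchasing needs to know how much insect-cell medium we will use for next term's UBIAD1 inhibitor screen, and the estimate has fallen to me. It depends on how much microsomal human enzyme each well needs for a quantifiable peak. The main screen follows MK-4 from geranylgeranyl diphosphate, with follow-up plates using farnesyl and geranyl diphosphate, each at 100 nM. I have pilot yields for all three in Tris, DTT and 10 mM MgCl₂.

Scaling from that pilot could mean buying medium to compensate for an inhibitory buffer. Microsomal UBIAD1 generally yields the most MK-4 without added magnesium, although the two shorter donors benefit from as much as 30 mM. I will try all three at 0, 0.1, 1, 10 and 30 mM MgCl₂ and choose their buffers independently. Protein per well is then the required product divided by the new yield per microgram, within the linear range. Because evidence from other preparations conflicts, I will confirm both magnesium and pH on our screening stock before ordering.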